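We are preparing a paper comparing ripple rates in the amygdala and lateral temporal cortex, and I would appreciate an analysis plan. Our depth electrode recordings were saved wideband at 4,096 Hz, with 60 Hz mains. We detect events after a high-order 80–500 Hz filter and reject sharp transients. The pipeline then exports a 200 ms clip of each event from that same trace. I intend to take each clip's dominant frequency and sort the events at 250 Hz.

Your clips have already been filtered, so they cannot reliably reveal a peak below 80 Hz. Short gamma bursts spill into the passband however high the filter order, and transient rejection spares them. They could noticeably inflate your ripple counts in either region.

1. Export fresh, unfiltered clips lasting one second. Use the filtered Hilbert envelope only to center them.

2. Handle the 60 Hz interference, for example by subtracting a fitted sinusoid, and compute a Stockwell transform.

3. At the envelope maximum, look from 60 to 500 Hz for a peak separated from slower activity by a clear trough. Inspect higher frequencies too, where peaks suggest artifacts.

4. Give events under 80 Hz their own gamma rate. Sort the rest at 250 Hz as planned, noting second peaks.

5. Plot each patient's frequencies. If they bunch at the search floor, lower it where noise allows. Check borderline events against raw cycle spacing, since cycles longer than 12.5 ms indicate less than 80 Hz.

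Publish all three rates and the out-of-band fraction, which varies between patients and detectors.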